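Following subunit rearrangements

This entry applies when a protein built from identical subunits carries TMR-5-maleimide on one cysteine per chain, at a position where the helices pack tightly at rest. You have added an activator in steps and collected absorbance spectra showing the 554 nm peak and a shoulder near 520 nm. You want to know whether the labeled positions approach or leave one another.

Nearly linkerless dyes in a rigid bundle can be close yet unable to stack.

1. Use A520/A554 only as a marker calibrated on known states, because loosening may increase stacked dimers while sites separate. Evidence for this reversal is narrow.
2. Judge separation by anisotropy at 0.4–0.6 dye per subunit. Separation weakens dye-to-dye transfer (homo-FRET), raising anisotropy.
3. Confirm that anisotropy stays flat at 0.05–0.1 dye per subunit, to exclude direct effects on the dye.
4. Verify constant lifetimes across samples and conditions, because quenching also raises anisotropy.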